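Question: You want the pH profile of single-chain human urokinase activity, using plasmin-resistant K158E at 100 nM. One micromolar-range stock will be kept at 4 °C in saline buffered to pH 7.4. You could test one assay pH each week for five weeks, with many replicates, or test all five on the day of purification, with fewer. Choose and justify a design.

Model answer: The first design ties the experimental variable to sample age. Reactive components stored together gradually replace the original material with products. Intestinal scrapings illustrate the danger, since a membrane protein can be destroyed before analysis, probably by digestive enzymes mixed in during collection.

Here proteolysis would create signal, by producing two-chain urokinase. Whichever pH came last would be flattered, and the curve would increasingly describe the wrong species.

I choose the second design. Resistance to plasmin does not stop K158E being cut after residue 158, apparently by urokinase itself, and the activity gained in the cold can pass as intrinsic. For repeat sessions, I would store the remainder in 10 mM benzamidine, remove this by size exclusion just before use, and immediately assay all five conditions, checking them against the first day's rates.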